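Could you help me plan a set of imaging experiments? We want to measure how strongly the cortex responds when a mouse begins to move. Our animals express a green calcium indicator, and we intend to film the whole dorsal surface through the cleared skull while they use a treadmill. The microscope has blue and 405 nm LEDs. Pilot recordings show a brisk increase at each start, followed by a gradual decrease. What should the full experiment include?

Include a GFP-only cohort matched in surgery, expression, optics and behavior. Through intact skull, blood changes alone can generate your brisk increase and gradual decrease, and a 405 nm reference may miss them.

Process both cohorts identically, compare onset-aligned ΔF/F at similar speeds, and call the response calcium only where it clearly exceeds GFP. If feasible, replace the skull with glass, which largely eliminates the fast artifact but leaves the slow decline. Evidence for this is limited, so check whether your correction flattens GFP traces in both periods.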